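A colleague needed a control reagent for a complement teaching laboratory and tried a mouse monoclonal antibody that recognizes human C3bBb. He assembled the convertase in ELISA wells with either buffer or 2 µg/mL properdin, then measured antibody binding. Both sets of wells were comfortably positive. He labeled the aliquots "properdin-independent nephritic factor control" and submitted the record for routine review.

That label could send students a positive control that does little or nothing in normal serum. The wells held less properdin than blood does, and an antibody that properdin functionally inhibits can retain plenty of binding there. Binding also does not establish that this monoclonal stabilizes anything.

He should first add equal amounts of antibody to normal and properdin-depleted human serum. He should then form convertases on rabbit erythrocytes under C5 blockade, develop lysis separately, and score each time course after its matching control has fallen to background. Clear stabilization in both sera supports his label. Stabilization only in normal serum indicates dependence. Strong stabilization in depleted serum with little in normal serum indicates inhibition. Magnitudes matter, because purified inhibited antibodies can retain weak activity in normal serum.

Next, he should titrate properdin from zero through 4 µg/mL and beyond, subtract C3b-only signals, normalize to zero properdin, and fit a three-parameter logistic curve. The half-maximal inhibitory concentration is supporting evidence only and needs local calibration, since values from patient serum may not transfer to a monoclonal.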